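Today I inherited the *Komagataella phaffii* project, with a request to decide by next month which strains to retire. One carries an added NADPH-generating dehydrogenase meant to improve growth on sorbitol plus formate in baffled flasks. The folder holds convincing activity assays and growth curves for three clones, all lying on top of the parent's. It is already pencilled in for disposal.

Those curves can't distinguish no benefit from a benefit cancelled by reactive oxygen species, which formate and surplus NADPH can both raise. Findings vary between labs, so I need to check this strain.

I'll grow parent and construct with and without 10 mg/L butylated hydroxytoluene, matching solvent. Then I'll divide the engineered-to-parent biomass ratio with antioxidant by that ratio without it. If the result convincingly exceeds one, and the protected construct beats the protected parent, it stays. Equal gains mean only general relief. Before trusting a negative, I'll verify that protection controlled the oxidants.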